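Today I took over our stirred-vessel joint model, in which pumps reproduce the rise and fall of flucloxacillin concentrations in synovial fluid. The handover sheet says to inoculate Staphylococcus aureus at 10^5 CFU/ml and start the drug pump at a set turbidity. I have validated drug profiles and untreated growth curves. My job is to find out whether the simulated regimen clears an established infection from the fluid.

Turbidity will not tell me how large the aggregates are, and size could affect clearance. Shaken cultures offer a starting estimate of 6 hours for 5–30 µm aggregates and 9 for visible clumps. Published timings are inconsistent, and stirring may shift them, so I need a drug-free pilot in this vessel with hourly imaging. I will then start the pump at the microscopic stage in some runs and after visible clumping in others. Since real joints can harbour both, I will need both results before calling the regimen effective.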